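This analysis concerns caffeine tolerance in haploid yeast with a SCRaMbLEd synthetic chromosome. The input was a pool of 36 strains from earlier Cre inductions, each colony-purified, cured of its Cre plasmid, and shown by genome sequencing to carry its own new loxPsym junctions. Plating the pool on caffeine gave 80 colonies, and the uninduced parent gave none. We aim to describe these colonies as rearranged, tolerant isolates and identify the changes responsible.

The colonies will be treated as rearranged. That description is unsafe when a freshly induced culture goes straight onto stress plates, because cells that escaped recombination have an advantage and an empty control plate cannot count them. Here, every founder of the pool was a purified strain with a sequenced rearrangement, so there were no escapers to recover. We need neither a reporter of Cre activity nor an estimate of the rearranged fraction, and will proceed directly to mapping.

1. We will restreak each colony on the same caffeine concentration beside the parent, keeping those whose tolerance repeats.

2. We will assign each isolate to its founder by PCR for the known junctions. Colonies from one founder will count as a single genotype. We will also test the frozen founder, since a sensitive founder would suggest that tolerance arose later.

3. We will compare the genomes of tolerant founders, giving priority to junctions or affected genes shared by independently derived strains.

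4. We will backcross representatives to wild type, dissect tetrads, and score the spores on caffeine. PCR tags that distinguish synthetic from native DNA will show which regions segregate with tolerance.

5. We will measure expression of genes beside the candidate junctions. Intact genes will be included, because an inversion can lower expression by separating a coding sequence from its 3′ untranslated region.

6. We will rebuild each leading change in the parent and compare its growth with that of the parent and the original isolate, both with and without caffeine.

The report will list colony counts by founder, along with each founder's rearrangements. A change will be called causal if rebuilding it confers tolerance. Changes supported only by segregation or recurrence will be described as associated.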